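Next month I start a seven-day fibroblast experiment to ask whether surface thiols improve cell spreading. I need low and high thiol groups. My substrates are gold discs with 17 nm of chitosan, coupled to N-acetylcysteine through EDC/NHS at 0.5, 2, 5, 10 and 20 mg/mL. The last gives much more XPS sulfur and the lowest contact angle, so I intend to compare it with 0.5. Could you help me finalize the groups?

Choose both groups from concentrations that leave the chitosan intact, even if that narrows the contrast. A large excess of thiol can apparently lift the film by binding to gold. Your 20 mg/mL cells might therefore be responding to thiol-covered metal. The contact angle offers no reassurance, since it can keep dropping as a coating deteriorates.

1. Prepare the series again with three additional sets of discs, receiving only buffer, only EDC/NHS or only N-acetylcysteine. Measure pH once everything is mixed and keep it close to 6.5 to avoid dissolving the polymer.
2. Obtain dry ellipsometric thicknesses. Judge loss against the buffer discs, because EDC adducts add thickness to the activated controls.
3. Ask for atomic percentages that include Au 4f. Expect roughly half a percent gold or less under a sound film. More gold with less thickness means the film is coming away.
4. Have high-resolution S 2p spectra separated into metal-bound sulfur at about 162 eV, thiol or disulfide at about 164 eV, and oxidized sulfur or MES at 168–169 eV.
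5. Eliminate concentrations showing either film loss or metal-bound sulfur, and assign them no loading. Look especially hard at the intermediate ones, where thinning and rising gold can occur with no 162 eV peak yet.
6. Multiply each remaining sulfur total by its 164 eV area fraction. Your high group is the lowest concentration at which this number levels out. Your low group should fall measurably below it. If noise prevents that distinction, use a single thiolated group.
7. Leave cell-free discs under culture conditions for seven days and verify that film and thiol remain. Use phosphate-buffered saline at 37 °C for the XPS discs, since serum proteins contribute sulfur.

Seed cells on the buffer and EDC/NHS controls too, because activation alone changes the surface. Support for displacement is indirect and narrow, so let your own thickness and gold readings set the upper limit.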